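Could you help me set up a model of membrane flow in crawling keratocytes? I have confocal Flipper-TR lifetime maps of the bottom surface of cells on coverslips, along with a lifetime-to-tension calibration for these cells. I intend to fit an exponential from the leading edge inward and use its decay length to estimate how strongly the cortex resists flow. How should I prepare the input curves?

Correct the curves first, or your decay length will partly describe adhesion. Membrane attached to glass reads roughly 0.25 ns below unattached membrane, giving the outline an actin-independent peak 1–2 µm wide. An exponential would latch onto that peak.

Record similarly shaped cells arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Calculate Δτ(d) = τ_untreated(d) − τ_arrested(d) at each distance d, then apply your calibration. Give the model this corrected gradient, which should be roughly linear over about 10 µm, without forcing an exponential on it.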